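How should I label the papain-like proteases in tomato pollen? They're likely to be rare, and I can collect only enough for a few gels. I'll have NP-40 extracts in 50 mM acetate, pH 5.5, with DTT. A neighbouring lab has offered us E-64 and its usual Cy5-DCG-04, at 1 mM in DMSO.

Start with the mismatch between a reagent tailored for uptake and a sample that needs none. Modifications that aid uptake are ordinarily undone inside cells, but can persist in extracts and cost selectivity.

That probe is an ethyl ester. In malaria extracts it can label mainly bystanders when proteases are rare, probably because the carboxylate that guides binding is blocked. Pollen may behave similarly, in which case false bands could bury your real ones.

Prepare the free acid by adding 1 µl of stock to 8 µl water and 1 µl of 100 mM NaOH. After one hour in this 10 mM NaOH and 10% DMSO, dilute it a hundredfold into extract and label for an hour. Spend your first gel comparing acid with ester, each with and without 10 µM E-64 pretreatment, and adopt the acid if it keeps the competed bands while reducing the remainder.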